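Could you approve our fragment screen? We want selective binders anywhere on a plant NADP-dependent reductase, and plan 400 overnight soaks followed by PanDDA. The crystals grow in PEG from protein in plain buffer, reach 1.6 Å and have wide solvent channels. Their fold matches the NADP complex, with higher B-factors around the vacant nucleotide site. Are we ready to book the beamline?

Your analysis will interpret disagreement with a reference as something new. Given hundreds of opportunities, mundane disagreements can supply more candidates than real novelty does. RNA sequencing has this trouble when software splits a slightly mismatched read between two similar stretches of genome, inventing a splice junction that can even recur across samples.

Your reference is the average crystal, and those B-factors suggest loops that may settle differently in each one. You could mistake their recurring events for a binding hot spot and overlook weak ligands. This can overwhelm a screen of an apo NAD enzyme despite excellent diffraction. The evidence is narrow, so for your reductase it remains a suspicion.

Before booking, compare the loop density in the two structures. If NADP orders it, or you can't tell, co-crystallize with saturating NADP, since you don't need that pocket. Try 5 mM, borrowed from the NAD case, aiming for L/(L + Kd) above 0.95, where L is free cofactor in the drop. Then run about 40 solvent-only crystals and a few fragment soaks through PanDDA. Go ahead if the cofactor stays bound and events don't gather on those loops.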